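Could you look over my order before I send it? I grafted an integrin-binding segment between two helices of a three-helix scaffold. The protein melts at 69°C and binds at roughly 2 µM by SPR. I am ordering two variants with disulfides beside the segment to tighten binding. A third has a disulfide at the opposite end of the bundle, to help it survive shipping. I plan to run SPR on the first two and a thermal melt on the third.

A melting curve reports how much protein is folded, but not how much holds its motif in the shape the receptor accepts. Your helices could be fully formed and still shifted or splayed. Because they act as stiff rods, a tie at the opposite end can move the segment into place. Your shipping variant could thus bind more than ten times as tightly as the parent and beat both of the others, and your plan would miss it.

Put all three on the SPR instrument with the parent. Before ordering, check that the distant pair joins the helices entering and leaving the segment. Place one nearby pair at the graft junctions, and let the other connect the segment to the third helix. Leave the integrin contacts intact.

Exclude covalent dimers on a nonreducing gel. Scout from 5 nM to 50 µM, then run a twofold series around each protein's own estimated KD, allowing a long dissociation. Choose by affinity and off-rate.

Support for distant crosslinks is still slim, so yours may not win. Only its binding curve will tell you.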